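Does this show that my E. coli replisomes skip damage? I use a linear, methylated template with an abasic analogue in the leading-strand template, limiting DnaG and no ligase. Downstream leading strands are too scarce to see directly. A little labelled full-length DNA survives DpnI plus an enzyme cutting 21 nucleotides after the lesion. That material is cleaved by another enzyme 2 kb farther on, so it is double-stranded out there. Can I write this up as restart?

Not yet. A lagging-strand daughter can pass both tests, resisting the close cut while being duplex farther along. Stagger three different sites from roughly 20 to 85 nucleotides, since restart gaps can extend beyond that range. Add the enzymes cumulatively and resolve the full-length survivors in a denaturing second dimension. You want the smallest window leaving stalled and restart strands but no Okazaki fragments. The spacing comes from qualitative yeast evidence, and DnaG may prime closer, so calibrate it yourself. Shorter gaps get cut, meaning that an empty lane cannot exclude restart.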